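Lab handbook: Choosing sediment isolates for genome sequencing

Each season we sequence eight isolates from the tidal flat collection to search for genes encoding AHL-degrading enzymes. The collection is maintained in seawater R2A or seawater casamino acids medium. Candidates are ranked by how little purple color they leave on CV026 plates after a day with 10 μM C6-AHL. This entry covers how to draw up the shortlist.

Both media can eliminate the CV026 halo with no bacteria present. A ranking based on AHL added straight to cultures can therefore spend the sequencing budget on inactive strains.

1. Check existing scores for a purple, fully incubated cell-free control in the same liquid. Without one, repeat the assay, because blank wells prove nothing.
2. Confirm that AHL incubated in phosphate-buffered saline (PBS) gives a strong halo, which validates the buffer.
3. Grow isolates in their own medium, since marine broth may not support them.
4. Pellet 0.5 mL, wash, and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. This step matters most because it removes the medium.
5. Shake overnight at 30°C beside cell-free PBS with and without AHL. Require a final pH below 7.5, because alkalinity mimics degradation.
6. Plate equal supernatant volumes on CV026 for 24 hours at 30°C. Rank only against a clearly purple AHL control.
7. Before ordering genomes, test boiled cells to flag possible adsorption and confirm depletion by LC-MS.
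8. Keep unselected isolates, because this assay can miss secreted or salt-dependent activity.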